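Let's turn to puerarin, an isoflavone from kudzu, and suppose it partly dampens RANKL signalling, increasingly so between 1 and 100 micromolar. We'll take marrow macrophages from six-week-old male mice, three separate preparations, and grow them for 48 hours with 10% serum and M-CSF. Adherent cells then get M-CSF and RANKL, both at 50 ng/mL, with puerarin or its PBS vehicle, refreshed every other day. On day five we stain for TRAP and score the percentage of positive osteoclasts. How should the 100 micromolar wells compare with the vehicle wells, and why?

We expect a lower percentage of TRAP-positive osteoclasts at 100 micromolar, because weaker RANKL signalling means less NFATc1, which drives TRAP expression and fusion. We could be misled if puerarin simply killed the precursors, since sparse cultures fuse poorly. That would take substantial cell loss, however, and puerarin is a polar glucoside that cultured cells generally tolerate at this concentration. Our macrophages also have ample M-CSF, their main survival signal, and scoring a percentage cushions us against modest losses. The first reading therefore holds. We should see many large, multinucleated osteoclasts with vehicle, and fewer, smaller ones among living mononuclear cells with puerarin, reflecting partial inhibition of differentiation.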